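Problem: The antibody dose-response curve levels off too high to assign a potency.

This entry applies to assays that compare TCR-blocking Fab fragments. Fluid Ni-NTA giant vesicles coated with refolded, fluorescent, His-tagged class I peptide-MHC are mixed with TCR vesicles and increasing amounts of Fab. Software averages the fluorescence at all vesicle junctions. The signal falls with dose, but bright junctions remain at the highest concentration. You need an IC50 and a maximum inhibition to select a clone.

**Image the peptide-MHC (pMHC) vesicles with no TCR vesicles present.** This protein can produce adhesion and bright junctions by itself, which a Fab against the TCR would not remove. Treating that signal as unblocked receptor binding understates inhibition and can distort the fit.

1. Match the assay's protein lot and loading, and examine TCR vesicles alone as well. Typical starting conditions are 1.25–2.5 pmol protein, roughly 1.6 µg lipid, 200 µl and 30 minutes.
2. Check the system with CD2 alone as a negative control and CD2 vesicles plus CD58 vesicles as a positive control. Neither replaces the pMHC-only well, because self-binding depends on the protein.
3. Express background-corrected mean intensities as R = I(contact) / [I(free A) + I(free B)]. Passive overlap gives 1, as should a lipid dye. A higher value for pMHC alone indicates self-binding. Compare means over at least three preparations.
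4. Label the two populations differently, using a membrane dye if the TCR cannot be labeled. Refit the curve using only pMHC–TCR junctions, and plot pMHC–pMHC junctions separately. Suspect incomplete blockade if the mixed pairs remain enriched.
5. When confirming a clone with cells, document patches beforehand and dilute the vesicles if even coats are required. Normalize each cell contact to the same vesicle's free membrane, leaving out regions that touch other vesicles.
6. Establish that recognition is specific by using a weaker peptide on the same MHC and measuring ZAP70 recruitment. Do not reject a lot solely because it self-binds.

**Limits.** Support comes from one laboratory and does not establish whether the association is native or due to refolding, dye or aggregation. If this matters, titrate the density and compare freshly size-excluded and mostly unlabeled material. Do not presume the same behavior for class II, other anchors, sparse coats or cell membranes.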